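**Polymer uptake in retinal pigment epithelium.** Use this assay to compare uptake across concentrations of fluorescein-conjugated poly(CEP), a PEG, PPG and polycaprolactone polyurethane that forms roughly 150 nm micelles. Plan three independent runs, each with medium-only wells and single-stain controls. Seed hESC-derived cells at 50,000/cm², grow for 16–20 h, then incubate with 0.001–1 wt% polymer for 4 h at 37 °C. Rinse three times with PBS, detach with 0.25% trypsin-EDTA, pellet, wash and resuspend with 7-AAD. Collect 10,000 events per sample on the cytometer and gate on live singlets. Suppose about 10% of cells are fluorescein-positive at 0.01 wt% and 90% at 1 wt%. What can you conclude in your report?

The first question is whether supply limits uptake. The two concentrations correspond to 0.1 and 10 mg/mL. With roughly 0.25 mL of medium per cm², even the lower one supplies about 500 pg per cell, comparable to a cell's entire dry mass, so depletion is implausible. A 150 nm micelle diffuses roughly 0.3 mm in four hours, while endocytosis takes minutes, leaving ample time for contact and entry.

Surface polymer could also be counted as uptake. However, three rinses, trypsinisation and another wash should dilute free material by many orders of magnitude and remove most protein-bound material. PEG-coated micelles generally adhere weakly, and 7-AAD gating excludes leaky cells. Some membrane-associated polymer may remain, but it is unlikely to account for most of the shift. Acidic endosomes dim fluorescein, which would tend to understate internalisation.

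The readout itself does saturate. Percent positive counts cells crossing a threshold and cannot exceed 100%, so a ninefold rise over a hundredfold concentration range means neither ninefold more polymer per cell nor saturation of the uptake pathway. Background-subtracted median fluorescence from the same files gives the better comparison of amounts.

The report can conclude that these recently plated hESC-derived RPE cells take up labelled poly(CEP) in a concentration-dependent manner within four hours, with detectable signal in about 10% of live cells at 0.01 wt% and 90% at 1 wt%. The assay does not identify the entry route or show that micelles enter intact. Confocal imaging would be the natural addition to establish intracellular location.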